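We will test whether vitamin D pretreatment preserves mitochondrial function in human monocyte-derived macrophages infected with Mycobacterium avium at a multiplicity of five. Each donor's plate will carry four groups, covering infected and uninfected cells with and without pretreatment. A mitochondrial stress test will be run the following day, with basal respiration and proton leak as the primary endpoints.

Both endpoints will use a non-mitochondrial rate (NM) measured without FCCP. At this burden, prior FCCP can lift post-inhibitor consumption beyond baseline, exaggerating suppression or giving impossible negative estimates.

Each group will comprise six standard wells and six receiving vehicle at the second injection. NM will be the latter wells' average normalized minimum after rotenone/antimycin A, calculated separately by group and donor. Basal respiration will equal final baseline minus NM, and leak will equal the lowest oligomycin reading minus NM. Because supporting evidence is sparse, we will also report both arms' terminal rates.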